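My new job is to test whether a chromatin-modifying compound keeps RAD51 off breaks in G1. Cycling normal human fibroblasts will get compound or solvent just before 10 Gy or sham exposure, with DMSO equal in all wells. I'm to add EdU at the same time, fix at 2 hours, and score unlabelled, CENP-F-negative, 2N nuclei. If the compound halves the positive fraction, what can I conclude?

A solvent effect is what everyone will ask about, but the DMSO is matched. I'm more bothered that the group I score can gain members after treatment. When that is possible, a change in its average may reflect who got in, with no change in how the original members behaved.

Cells irradiated in G2 or mitosis can divide and join my G1 pool, damage included, and with no EdU to betray them. The evidence is slim, but they probably provide much of the RAD51 signal there. A compound that merely delayed division could then halve my count, and I'd wrongly call it an inhibitor of G1 recruitment. I could claim only that fewer of the cells in G1 at fixation were positive.

To go further I need the whole comparison repeated with mitosis blocked. Each compound and solvent condition, sham and irradiated, will get a twin with 50 ng/mL nocodazole from 1 hour before exposure until fixation. I'll drop mitotic and 4N cells and confirm that nocodazole alone leaves S/G2 foci intact. If the block removes the induced G1 signal, I have no G1 response to inhibit. I'll credit the compound only if a response survives the block and the compound lowers it.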